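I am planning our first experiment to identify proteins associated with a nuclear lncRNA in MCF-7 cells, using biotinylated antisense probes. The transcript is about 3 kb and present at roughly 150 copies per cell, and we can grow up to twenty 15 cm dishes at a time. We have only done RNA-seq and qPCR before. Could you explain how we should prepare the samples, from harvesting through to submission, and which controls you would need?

I'd use ChIRP-MS, with all twenty dishes (roughly 300 million cells) per capture, banking pellets for three replicates plus controls. That gives only about 75 fmol of transcript, so pilot by qPCR first. Order about 30 biotinylated 20-mer DNA probes tiling the RNA, avoiding repeats.

Harvest and wash the cells, fix in 3% formaldehyde for 30 minutes, quench with 125 mM glycine and freeze at −80 °C. Lyse in 1% SDS buffer with RNase and protease inhibitors, sonicate cold until clear, and save 1% as input. Preclear with beads, then hybridise overnight at 37 °C in buffer containing 15% formamide, using 100 pmol probes per mL of lysate. Capture on magnetic streptavidin beads and wash five times.

Check a small aliquot by qPCR after proteinase K treatment and crosslink reversal. Aim for at least 20% recovery and 100-fold enrichment over GAPDH. Elute the rest with free biotin, precipitate with TCA and submit frozen pellets with your buffer recipes, confirming the format with us beforehand. Avoid keratin and BSA-blocked beads.

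We would need matched nontargeting probe and RNase-treated controls, although knockout cells are better if available. A small U1 capture makes a good positive control and practice run.

If you need only direct binders, choose UV-based RAP-MS, but expect to need more cells.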